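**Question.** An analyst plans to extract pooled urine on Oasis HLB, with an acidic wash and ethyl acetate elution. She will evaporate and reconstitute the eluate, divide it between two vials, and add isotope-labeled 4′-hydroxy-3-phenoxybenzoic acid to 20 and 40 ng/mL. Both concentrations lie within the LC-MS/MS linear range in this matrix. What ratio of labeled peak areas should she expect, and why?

**Model answer.** A cleanup precedes measurement, and cleanups can strip out particular compounds while sparing others. Indeed, this one delivers only about 10% of this phenolic acid, possibly because elution is incomplete. The urine's own metabolite will probably be much depleted.

To be lost, however, a molecule must go through the step. The labeled compound enters afterwards, and the instrument distinguishes it from the native form by mass. Both vials contain the same extract, so they share the same suppression. Sorbent recovery therefore cannot affect the requested ratio. She should proceed as planned and expect the second peak to have about twice the area of the first.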